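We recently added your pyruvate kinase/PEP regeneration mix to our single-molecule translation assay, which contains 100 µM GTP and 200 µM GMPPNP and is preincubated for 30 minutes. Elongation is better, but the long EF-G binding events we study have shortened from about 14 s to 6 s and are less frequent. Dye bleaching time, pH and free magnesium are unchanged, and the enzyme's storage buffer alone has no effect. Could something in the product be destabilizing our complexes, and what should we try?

The likeliest explanation is that the mix is working as intended and has changed your nucleotide balance. Without regeneration, 100 µM GTP can be substantially depleted during a 30 minute preincubation with ribosomes and factors. With it, GTP stays high and GDP is recycled, so GMPPNP competes less well for EF-G. That fits the better elongation and rarer long events. It also fits the shortening, because EF-G appears to exchange nucleotide slowly while still on the ribosome. Rebinding GMPPNP prolongs the stall, whereas GTP allows hydrolysis and release.

To check, compare no additions, PEP alone, enzyme alone and the complete mix. An effect that needs both components points to regeneration. Also try the assay without regeneration, adding the nucleotides just before imaging. If events shorten there too, your original 14 s depended on GTP depletion. An effect from PEP or enzyme alone would instead suggest added salt or a contaminant, so send us the lot number in that case.

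To recover the events, keep the regeneration mix and titrate GTP down through 50, 25 and 10 µM, raising GMPPNP to hold the total at 300 µM. If elongation suffers, keep 100 µM GTP and raise GMPPNP toward 1 mM, with equimolar extra magnesium. Fit short and long dwells separately at each ratio, correcting for bleaching, since extra brief GTP events can also lower an average. Exchange is inferred from kinetics, and a slow lifetime that rises along with its share would support it. Report each lifetime with its ratio.

For the lifetime without rescue by GTP, wash out GTP and deliver EF-G with GMPPNP alone. It may be much longer than in any of your mixtures.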